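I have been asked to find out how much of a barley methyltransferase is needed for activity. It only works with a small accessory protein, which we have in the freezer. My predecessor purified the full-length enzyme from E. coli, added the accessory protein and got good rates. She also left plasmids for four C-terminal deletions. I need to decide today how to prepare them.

Normally I would purify each deletion and add the partner, but success with full-length enzyme doesn't validate that for shorter versions. If the partner is also a chaperone, a deletion made without it may be inactive and still bind it. So I will co-express every construct with the partner, gel filter the complexes and assay them beside the mixtures, with equal enzyme and saturating partner. Activity only after co-expression would mean that catalysis doesn't need the missing piece. Evidence for such rescue is thin, so I'll let that comparison decide.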